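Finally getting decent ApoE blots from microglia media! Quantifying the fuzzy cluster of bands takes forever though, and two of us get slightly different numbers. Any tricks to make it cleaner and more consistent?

Try treating the samples with sialidase before loading. The cluster is mostly ApoE with differently sialylated O-glycans, so this should collapse it towards one tighter band. Incubate about 20 µL of concentrated medium with a broad-specificity neuraminidase in its supplied buffer for 1 to 2 hours at 37°C, then add sample buffer. If it stays broad, add O-glycosidase too. PNGase F won't help, as ApoE has no N-glycans.

Run mock digests alongside the first time, covering each condition. The monoclonal WUE-4 can under-read sialylated ApoE, though other antibodies may not. If total signal rises after digestion, digest every sample routinely, or a change in sialylation could pass for a change in amount. Keep some untreated sample, since the pattern itself can change between conditions.

For quantification, draw one box around the whole cluster, use the same size in every lane, and agree on one background method, such as the local median above and below. Background subtraction is often where two people diverge. Save this as a template and both score one blot blind. Agreement within about 10% is fine. A shorter run also keeps the cluster compact if you'd rather skip the enzyme, provided digestion didn't raise your signal.

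Use unsaturated raw images, include a dilution series of pooled medium on each gel, and normalise to cell protein from the same well. If you have dozens of samples and only need totals, an ELISA for your species is quicker, once checked against a few digested blots.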